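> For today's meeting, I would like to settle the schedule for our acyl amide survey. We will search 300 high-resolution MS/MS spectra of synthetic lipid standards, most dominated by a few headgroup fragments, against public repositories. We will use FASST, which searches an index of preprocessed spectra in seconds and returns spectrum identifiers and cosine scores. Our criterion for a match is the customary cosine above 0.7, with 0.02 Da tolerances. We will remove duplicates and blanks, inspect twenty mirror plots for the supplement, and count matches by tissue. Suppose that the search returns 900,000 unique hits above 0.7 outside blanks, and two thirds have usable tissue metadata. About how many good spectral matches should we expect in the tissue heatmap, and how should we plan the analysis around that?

Two thirds of 900,000 is 600,000, but that counts good matches only if an index score above 0.7 means that the deposited spectrum resembles the standard. Duplicates and blanks cannot explain the total, having been removed. Loose mass matching is also an unlikely main cause at 0.02 Da.

Preprocessing is harder to dismiss. FASST scores a simplified representation, and fast indexing generally involves discarding or merging peaks. Cosine depends on unmatched signal as well as shared signal. A crowded spectrum containing the right headgroup ions can therefore score well once other peaks are stripped away, yet fall below 0.7 when they are restored. Queries dominated by a few fragments are particularly exposed, because little else has to agree. True matches and these inflated ones would return identical looking identifiers and scores.

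Nothing in the plan reliably separates them. Twenty mirror plots chosen for a supplement cannot estimate the failure rate across 300 standards. Raising the index threshold would reuse the same incomplete evidence. Nor can the error be assumed to cancel across tissues, since spectral crowding varies with matrix and instrument, and could itself produce an apparent tissue pattern.

The distinguishing test is to recalculate cosine against the original deposited spectra. Even passing that test establishes spectral similarity only, as isomers can share a precursor mass and headgroup. Retrieval also changes the schedule: at an illustrative one spectrum per second, 600,000 would take about a week, although the search takes seconds.

The figure of 600,000 is thus a ceiling. A substantial loss seems likely, and losing more than half is plausible, but the stated facts cannot fix the proportion. The meeting should schedule retrieval and rescoring as a main stage before any tissue counting, beginning with a few thousand randomly chosen hits with metadata. Their pass fraction multiplied by 600,000 gives the forecast, and their retrieval time sets the calendar. The heatmap should then include only hits that still exceed 0.7 against the original spectrum.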